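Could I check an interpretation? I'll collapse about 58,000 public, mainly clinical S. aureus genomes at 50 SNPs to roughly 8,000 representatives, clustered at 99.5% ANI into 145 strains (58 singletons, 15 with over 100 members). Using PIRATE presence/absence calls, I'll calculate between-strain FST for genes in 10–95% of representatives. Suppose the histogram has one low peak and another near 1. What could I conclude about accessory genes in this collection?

An FST near 1 means a gene is almost fixed in some strains and almost absent from others. A low value means its frequency is similar across strains, so at 10–95% overall it must vary within them.

Could the big strains manufacture that split? Collapsing at 50 SNPs removes much of the outbreak redundancy, and the 58 singletons are under 1% of your representatives. The large strains still carry most of the weight, so markers of rare lineages will miss the 10% cutoff and the peak heights could shift. But abundance alone won't make a gene uniform within strains or make it vary inside several of them. Those large groups are also where within-strain frequencies are best measured, so I'd trust the two modes.

I'd conclude that the common accessory genes in this collection fall into two broad classes. One is strain-specific and consistent with stable inheritance within lineages. The other is scattered across strains, consistent with repeated gain and loss, as expected for phage and plasmid genes.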